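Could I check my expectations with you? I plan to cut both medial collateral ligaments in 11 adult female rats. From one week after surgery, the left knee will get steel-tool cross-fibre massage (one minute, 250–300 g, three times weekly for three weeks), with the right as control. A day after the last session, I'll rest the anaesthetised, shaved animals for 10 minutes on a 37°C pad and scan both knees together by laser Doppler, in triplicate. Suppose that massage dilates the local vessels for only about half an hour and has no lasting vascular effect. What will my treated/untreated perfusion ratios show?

Let me trace the signal from the massage to the ratio. The tool dilates local vessels, and on your supposition that fades within about half an hour. You scan a day later, roughly 48 times that interval, and with no lasting vascular effect, nothing accumulates over the nine sessions. Healing may still raise flow four weeks after surgery, but both ligaments were cut, so that appears in both numerator and denominator.

Next, the light has to reach moving blood cells and return. Much of it is scattered back from the skin and tissue just beneath, so the ligament contributes only part of the reading. That would dilute a real ligament effect, but here there is none to dilute. Skin flow also responds to anaesthesia, temperature and shaving. Scanning both knees together after warming largely cancels the first two, and equal, gentle shaving should leave little difference from the third.

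Finally, the left reading is divided by the right, and I wonder about always treating the left. Any consistent asymmetry in surgery or angle to the scanner would look like a treatment effect, and triplicate scans wouldn't remove it. To mislead you, though, it would need to run the same way across animals and reach roughly 10% or more. Rat knees are close to symmetrical, minor surgical differences have had four weeks to settle, and both sides share one scan. With the legs placed symmetrically, I would expect a few per cent at most.

So I expect your treated/untreated ratios to centre on 1.0, with individual rats scattering either side by perhaps 10 to 20% as a rough estimate, and no consistent increase on the massaged side. The transient dilation will be long gone, and seeing it would require a scan within minutes of a session.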